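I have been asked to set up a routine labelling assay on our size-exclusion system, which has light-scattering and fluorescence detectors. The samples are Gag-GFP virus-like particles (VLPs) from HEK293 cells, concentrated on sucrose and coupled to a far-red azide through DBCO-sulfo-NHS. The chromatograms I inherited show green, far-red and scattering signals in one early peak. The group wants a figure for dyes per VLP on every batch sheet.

What else is in that peak? Extracellular vesicles would elute there too, so overlapping traces cannot put Gag and dye on the same particle. Nor can I assume equal reactivity from a shared parent cell. A vesicle minority can carry almost all the label while only around one VLP in twenty is detectably stained.

I therefore need to ask whether vesicles alone could give my signal. Nanoparticle tracking in fluorescence and scattering modes will supply their fraction, f = 1 − VLPs/total. The calibrated far-red peak, less a no-DBCO run, divided by the recovered particle count will give the mean, M.

Next I will label vesicles from a mock transfection at the same vesicle concentration and under identical conditions, obtaining E dyes each. Spare medium from overgrown cells will not do, because culture history changes dye uptake.

My sheet should report (M − fE)/(1 − f), with propagated errors. If E is near M/f, I cannot claim VLP labelling. Since mock vesicles are only a stand-in, I will also image both colours and score the share of Gag spots with dye within 200 nm.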